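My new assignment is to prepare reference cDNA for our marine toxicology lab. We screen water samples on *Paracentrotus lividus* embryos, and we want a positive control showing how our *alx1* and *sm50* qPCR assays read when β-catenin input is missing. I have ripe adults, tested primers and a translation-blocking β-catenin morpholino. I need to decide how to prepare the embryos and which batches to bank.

The natural first attempt is to inject zygotes and bank whichever batches become animalized. That could give me a positive control that reads as normal. Both genes require β-catenin, but roughly 20 minutes of translation after fertilization supplies enough for near-control expression, and a morpholino leaves finished protein alone. I will inject unfertilized eggs and only then inseminate them. Because early and late blocks look alike under the microscope, I will accept a batch only when qPCR confirms strong loss of both transcripts against control-injected siblings.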